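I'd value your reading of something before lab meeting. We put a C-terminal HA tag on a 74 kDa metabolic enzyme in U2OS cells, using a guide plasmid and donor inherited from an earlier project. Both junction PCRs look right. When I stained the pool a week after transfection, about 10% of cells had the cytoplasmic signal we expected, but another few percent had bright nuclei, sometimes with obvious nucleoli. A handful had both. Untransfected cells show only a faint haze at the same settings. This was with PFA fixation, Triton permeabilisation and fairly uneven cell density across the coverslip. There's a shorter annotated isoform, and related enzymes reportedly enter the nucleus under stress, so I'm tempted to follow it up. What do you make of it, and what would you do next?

My first suspicion is HA-tagged Cas9 from the inherited guide plasmid. Some vectors put HA on their nuclear-targeted Cas9, which can accumulate in nucleoli and persist in a few cells at a week. Cells with both patterns would then be edited cells still expressing Cas9. Neither the junction PCRs nor the untransfected control excludes this.

I'd work through it in this order:

1. Check both plasmid maps today, and send the plasmids for whole-plasmid sequencing. Look for HA on Cas9, and for a promoter or leftover coding sequence in the donor.
2. Co-stain for HA and Cas9, and blot the pool beside parental cells. Cas9 in the same bright nuclei and an HA band around 160 kDa would settle it, although the blot may miss so few cells. Passage for another two weeks and pick Cas9-negative clones, or re-edit with Cas9 protein lacking HA.
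3. Transfect the guide plasmid and donor separately, then stain at days three and seven. Signal with donor alone points to the next likeliest cause, expression from the donor or a random integration. Clones lacking extra donor copies should solve that.
4. If nuclear signal requires both plasmids and persists, knock down the enzyme with siRNA covering both isoforms. Loss of both patterns ties them to your gene. Sequence the tagged alleles in clones too, because faulty repair can alter localisation.

Seed evenly for the repeat, since density can affect both metabolism and staining. If the nuclear signal survives in correctly edited, Cas9-free clones, it is worth pursuing. Check that the short isoform shares the tagged C terminus, then test stress responses, ideally with an antibody against the native enzyme in parental cells.

For lab meeting, I'd report an encouraging knock-in, with about 10% showing the expected localisation and a nuclear population awaiting a Cas9 check.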